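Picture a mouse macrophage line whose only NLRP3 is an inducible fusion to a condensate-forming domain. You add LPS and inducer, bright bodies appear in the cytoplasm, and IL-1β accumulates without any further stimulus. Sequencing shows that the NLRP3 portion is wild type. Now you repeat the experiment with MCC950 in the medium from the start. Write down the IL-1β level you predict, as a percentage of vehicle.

This signal arises because the scaffold crowds NLRP3 molecules together, and that crowding probably loosens the closed NACHT conformation on which MCC950 relies. Many of you wrote nearly zero, because the binding site is intact and the drug arrived first. The better prediction is near one hundred.

Has the NACHT domain become irrelevant, then? To find out, attack it differently. Give CY-09 at 1.5–6 µM, oridonin at 0.5–2.5, RRx-001 at 0.1–0.5, or the indirect inhibitor G5 at 0.3–1.25. Wait thirty minutes, prime and induce, and harvest about eleven hours on. Divide treated by vehicle and multiply by one hundred. Expect falling curves, but trust only doses that leave a trimerized pyrin domain working. Show that your MCC950 blocks R258W and nigericin-activated wild type. Finally, mutate Walker A. If losing ATP binding also silences the fusion, the signal still runs through NACHT.

Remember that the loosening is an inference from drug responses in a few mouse constructs. Human or endogenous NLRP3 would need its own tests.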